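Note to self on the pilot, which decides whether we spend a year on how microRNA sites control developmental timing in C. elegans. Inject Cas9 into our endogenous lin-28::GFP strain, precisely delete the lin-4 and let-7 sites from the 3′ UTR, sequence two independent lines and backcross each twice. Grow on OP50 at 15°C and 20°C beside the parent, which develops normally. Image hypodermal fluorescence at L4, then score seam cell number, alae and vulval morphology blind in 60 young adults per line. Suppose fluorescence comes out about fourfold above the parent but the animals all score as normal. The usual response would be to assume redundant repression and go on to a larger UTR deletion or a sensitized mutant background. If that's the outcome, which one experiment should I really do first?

Fourfold more fluorescence would show that the sites repress lin-28, so the puzzle would be why the extra protein does nothing. A faulty edit or background suppressor is unlikely in two sequenced, backcrossed lines. Sampling is also a poor explanation, since zero abnormal animals in 60 puts penetrance below about 5% per line, and two temperatures are covered.

The rise could be too small or too late. LIN-28 is normally scarce by L4, so four times that level may be well below what is needed to delay fates in earlier larvae. This would fit redundant repression, and earlier imaging could explore it. However, any imaging measures the amount of fusion protein, whereas development responds to its activity, and every animal in the pilot carries the tag.

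How much impairment would matter? If the fusion retained half its activity, the fourfold rise would amount to twice the normal untagged activity, assuming equal abundance in the two starting backgrounds. That could be the difference between crossing a phenotypic threshold and missing it. The normal parent does not exclude this, because lin-28 loss is recessive, so roughly half the usual dose can support normal timing. The parent shows that the fusion does enough when abundant early on, but not that it is fully potent at low, lingering levels. A weakened fusion is only a risk, but it would mask exactly the gain of function being sought, and both a larger deletion and a sensitized cross would inherit it.

The first experiment should therefore be to make the identical site deletions in untagged wild-type lin-28 and score the same traits beside the tagged lines, at a cost of weeks against a year. Retarded development only in the untagged animals would implicate the tag, while normal development would justify pursuing redundancy. Confidence in this order is high, although either result remains plausible.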